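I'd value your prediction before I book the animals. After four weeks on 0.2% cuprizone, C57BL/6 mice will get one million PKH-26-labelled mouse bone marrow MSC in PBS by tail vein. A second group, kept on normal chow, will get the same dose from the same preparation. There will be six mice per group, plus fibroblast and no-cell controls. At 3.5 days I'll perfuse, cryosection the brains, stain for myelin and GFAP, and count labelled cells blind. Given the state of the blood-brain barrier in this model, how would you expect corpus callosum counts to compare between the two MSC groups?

I'd expect few or no labelled MSC in the corpus callosum of either group, with no convincing difference between them.

Cuprizone kills oligodendrocytes and provokes strong gliosis, but the blood-brain barrier stays largely intact, without the gross leakage and leukocyte traffic of EAE. So at four weeks you'll have a demyelinated tract with no easy route into it. Cultured MSC are also large, and most will lodge in the lung capillaries on first pass and be cleared over the next few days. Very few will even reach the brain's vessels.

Could missed tail vein injections be what produces empty sections? An occasional miss is possible, but you'd usually notice resistance and blanching as it happened. To hide a real difference, most of the six cuprizone injections would have to fail, which is unlikely with a competent operator. Good injections predict near-zero counts anyway.

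Your stains should therefore show myelin loss and raised GFAP in the cuprizone mice, with MSC counts close to the no-cell background on both diets.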